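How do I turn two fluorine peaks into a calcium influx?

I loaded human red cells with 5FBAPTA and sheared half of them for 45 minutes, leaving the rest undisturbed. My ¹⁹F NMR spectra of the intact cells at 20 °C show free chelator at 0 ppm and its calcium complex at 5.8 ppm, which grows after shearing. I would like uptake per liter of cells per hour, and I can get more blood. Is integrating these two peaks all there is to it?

Best answer: Those integrals will probably miss about a third of the chelated calcium. Some of the calcium complex appears to attach to protein, probably hemoglobin, and at 20 °C its signal is too broad to distinguish from the baseline.

Repeat the experiment with cells treated with carbon monoxide before loading, and take a starting sample. Shear at whatever temperature you need. Wash in calcium-free saline to remove external calcium and leaked chelator, lyse by freezing and thawing, and record fully relaxed spectra at 37 °C.

Now fit three areas: F at 0 ppm, B at 5.8 ppm and the broad P near 7.3 ppm. Don't let baseline correction erase P, because it counts as calcium-bound:

f = (B + P)/(F + B + P).

Find C, the total chelator per liter of cells, by spiking the lysate with a known amount of its potassium salt. Subtract the starting f × C from the final value, divide by 0.75 hours, and compare this net flux with that of your resting cells.

The one-third figure rests on thin evidence, so measure P yourself. Running one lysate at both temperatures will show what you were missing.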